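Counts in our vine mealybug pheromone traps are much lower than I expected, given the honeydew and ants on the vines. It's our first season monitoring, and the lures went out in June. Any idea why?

My first suspicion is that the honeydew comes from a different insect. The lure is specific to vine mealybug, so grape mealybug, obscure mealybug or soft scale can leave vines sticky and full of ants while the traps stay nearly empty. Follow the ants on ten or so vines, peeling back bark and checking bunches. Vine mealybugs have very short tail filaments, grape and obscure mealybugs have long ones, and soft scales look like brown bumps. Citrus mealybug looks much like vine mealybug, so have your adviser confirm some females in 70% alcohol before choosing a treatment.

If it is vine mealybug, tired lures are next, unless you've replaced them since June. Many last only four to eight weeks, and less in heat. Check the supplier's interval and keep spares sealed in the freezer. Also ask whether your block or a neighbour's uses mating disruption, including sprayable pheromone. That can nearly shut down traps over live colonies, in which case you'll need to rely on vine inspections.

You could also be missing males, either on the card or in the vineyard. They are only about a millimetre long, amber, with one pair of wings, so recheck your cards at 20 to 30 times magnification. They fly weakly, so hang delta traps in the canopy at cordon height with the openings clear, and replace dusty liners. Catches also dip between generations and after sprays, and often peak only in late summer or autumn.

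The quickest test is to hang two traps with fresh lures among the sticky vines, about 30 m apart, and read them after two weeks. Good catches point to the old lures, placement or timing. Near blanks beside confirmed vine mealybug suggest disruption or a bad batch, so try another lot.

Meanwhile, flag the affected vines and base control decisions on live insects. Deal with the ants too, since they protect both mealybugs and scales from parasitoids.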